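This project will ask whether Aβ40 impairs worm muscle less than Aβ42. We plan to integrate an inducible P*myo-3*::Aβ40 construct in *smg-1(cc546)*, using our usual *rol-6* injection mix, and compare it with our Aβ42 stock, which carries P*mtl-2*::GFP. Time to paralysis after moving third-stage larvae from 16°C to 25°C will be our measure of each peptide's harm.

1. Replace *rol-6* in the mix with P*mtl-2*::GFP. Among inducible Aβ42 strains, Rollers paralyze later than their GFP counterparts, though only casual observation supports this. Aβ40 may or may not behave likewise, so a Roller line could make it look falsely mild.
2. Score both GFP lines together on several occasions, because a real difference should recur.
3. Blot 20 μg per lane with 6E10 at 24 hours after upshift, and normalize whole-lane signal to total protein. Unequal amounts confound peptide identity with dose.
4. Confirm the direction in an independent Roller pair, so that the conclusion doesn't depend on two particular integrants.

Is a shared marker certain to make the comparison fair? No. The delay's cause is unknown, and it could come from array copy number or insertion site, which matching leaves uncontrolled. Even equal blots at 24 hours can miss slower induction. Build the line with GFP, and call Aβ40 milder only if both pairs agree at similar expression.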